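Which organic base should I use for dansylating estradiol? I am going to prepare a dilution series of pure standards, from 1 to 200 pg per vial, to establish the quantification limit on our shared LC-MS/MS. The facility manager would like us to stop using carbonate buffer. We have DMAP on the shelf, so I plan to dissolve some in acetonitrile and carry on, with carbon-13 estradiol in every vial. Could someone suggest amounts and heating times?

Use quinuclidine for this. Swapping carbonate for DMAP alone costs about a third of your dansyl estradiol signal, while quinuclidine in acetonitrile gives about what the buffer does and adds no inorganic salt. The penalty for DMAP is even larger with pyridine-3-sulfonyl chloride, where more than half the signal goes. Why quinuclidine does better is unknown.

Your carbon-13 standard would make the problem easy to miss. It goes through the same reaction and loses the same fraction, so the ratios and calculated concentrations still look right. However, both peaks sit closer to the noise. If the noise stays the same, two thirds of the signal means a quantification limit about 1.5 times as high, and that limit is the very thing you are measuring.

Here is a working procedure, although it is not necessarily the optimum.

1. Put each standard and its internal standard in a vial, and take them to dryness.
2. Add 20 µL of a 2 mg/mL solution of dansyl chloride in acetonitrile.
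3. Add 20 µL of a 1 mg/mL solution of quinuclidine in acetonitrile.
4. Hold the vials at 60 °C for 15 minutes.
5. Evaporate the solvent.
6. Take up each residue in 40 µL of mobile phase and inject 10 µL.

You may see a methyl iodide step in related recipes. That belongs to the pyridine-3-sulfonyl derivative, so you can skip it.

Keep your DMAP, because it is the right base for labeling estradiol with the aryl fluoride MPDNP-F, where it slightly outperforms quinuclidine. It also promotes dansylation of various compounds when paired with N,N-diisopropylethylamine, which is a different recipe from the one you propose.

Pure estradiol with dansyl chloride is exactly where quinuclidine is known to work, so get some and run your whole dilution series with it.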